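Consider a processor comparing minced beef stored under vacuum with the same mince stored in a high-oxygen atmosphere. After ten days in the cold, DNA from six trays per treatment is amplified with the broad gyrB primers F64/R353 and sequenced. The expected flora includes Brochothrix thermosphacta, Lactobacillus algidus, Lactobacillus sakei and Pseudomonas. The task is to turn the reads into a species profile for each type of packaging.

The usual approach retains only gyrB reads, which seems rigorous but discards most of the signal from some species. The primers also amplify the paralogue parE, which provides about 80% of B. thermosphacta and L. algidus reads. Their counts would fall fivefold, compared with 1.4-fold for L. sakei and no loss for Pseudomonas.

Instead, assemble both genes from several genomes per species, trim them to the amplicon, and label them. Assign reads against both together, setting cutoffs from distances within and between species. For each tray, calculate:

Abundance = (a species' gyrB + parE reads) / (all gyrB + parE reads).

Do not halve the counts of species yielding both genes, because summing does not generally inflate them. Separate the genes when counting lineages. Confirm that each species' parE fraction is similar across trays, and examine outliers for low counts or misassignment.

Finally, check the profiles against a mock community and against 16S or species-specific qPCR on some trays. They are semiquantitative, and Brochothrix may remain greatly underestimated.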